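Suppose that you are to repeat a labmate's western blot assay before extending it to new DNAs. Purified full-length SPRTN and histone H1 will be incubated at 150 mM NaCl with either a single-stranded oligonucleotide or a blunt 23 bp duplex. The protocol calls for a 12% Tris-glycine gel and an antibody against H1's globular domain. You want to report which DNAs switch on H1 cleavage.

Most people would first look for lower bands on the blot. Single strands give larger fragments, but a blunt duplex of this length makes SPRTN release only about 2 kDa from H1's labelled C-terminus. If the remainder runs with intact H1, the blot could look negative, although such a miss has not been demonstrated.

Test the blot with H1 carrying Cy5 on an introduced C-terminal cysteine, cleared of free dye. Digest it with no DNA, your purified duplex, or a duplex with a 3-nucleotide overhang, and include an inactive-enzyme control. Read each reaction both by blotting and by fluorescence. For fluorescence, try a Tris-Tricine gel first, keep the front on the gel, and scan whole lanes before staining. Even the smallest product counts if it accumulates above the controls.

If the blot shows the duplex working, keep the blot. If only fluorescence shows it, switch to fluorescence. If neither does, look at the overhang reaction. When that also fails, troubleshoot the enzyme and gel, and when it works, call the blunt duplex inactive toward H1 under these conditions.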